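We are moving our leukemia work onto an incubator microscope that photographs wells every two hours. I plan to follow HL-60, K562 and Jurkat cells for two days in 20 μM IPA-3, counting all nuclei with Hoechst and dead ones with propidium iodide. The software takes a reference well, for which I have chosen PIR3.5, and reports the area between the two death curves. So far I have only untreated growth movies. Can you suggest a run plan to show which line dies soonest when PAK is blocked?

Change the reference to vehicle first. The area between the isomers' curves measures a PAK effect only if their other effects match. In HL-60, expect PIR3.5 to kill most cells by two days and IPA-3 only about a third, so your software could make PAK inhibition look protective. This behavior is unexplained and thinly documented, so check it in your own plates.

1. Pilot each line with vehicle and both compounds at 5, 10 and 20 μM. Use one seeding density and the full imaging schedule.

2. Judge the control line by line. A PIR3.5 curve that follows vehicle argues against shared redox toxicity, without establishing specificity. If it climbs substantially, display it separately and calculate no area against it. It is also no evidence that IPA-3 acts off-target. A clean result in Jurkat cannot vouch for the other two.

3. Measure exposure in sister wells, because a line that dies late may accumulate less drug. After one hour of IPA-3, run unstained cells through a cytometer with 405 nm excitation and 450 nm emission. Subtract the untreated mean from the treated mean and divide by cell diameter cubed. Match the imaging density, as sparse cultures can accumulate more per cell.

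4. Drop Hoechst, whose blue emission overlaps the drug's signal. Count cells in transmitted light and keep propidium iodide.

5. At two hours, while total PAK is still intact, blot phospho-PAK2 Ser141, phospho-cofilin Ser3 and both total proteins. Look for dephosphorylation at the doses that later kill.

6. Film cells given an unrelated PAK inhibitor or depleted of PAK, and budget for these in HL-60 now. Verify suppression by phospho-PAK, since partial knockdown can leave plenty of activity.

Interpret a death curve as PAK-driven only when comparable, independent suppression reproduces the killing.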